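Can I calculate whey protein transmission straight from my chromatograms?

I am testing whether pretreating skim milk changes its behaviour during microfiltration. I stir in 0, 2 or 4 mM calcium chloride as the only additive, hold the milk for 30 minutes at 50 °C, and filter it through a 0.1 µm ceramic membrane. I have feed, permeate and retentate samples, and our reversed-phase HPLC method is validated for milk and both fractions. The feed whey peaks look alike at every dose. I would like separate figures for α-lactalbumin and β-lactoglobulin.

Best answer: Those peaks arise as proteins leave the column, roughly in order of hydrophobicity, and absorb light in the detector. Everything emerging at the same moment contributes to one area, so the thing to ask about a pretreatment is whether it creates new species that could emerge with your analytes.

That is a real concern when milk has been treated with transglutaminase. Whey peaks can then increase while the monomers decline, probably because covalently linked products share their retention times. Such samples need confirmation by another kind of separation, such as SDS-PAGE.

Your only additive is calcium chloride. It shifts the mineral balance and affects how caseins associate, but it does not join proteins covalently. Your hold at 50 °C is also too mild to denature whey proteins appreciably. So yes, use your chromatograms in the normal way.

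1. Pair permeate and retentate samples taken at the same time, once filtration had settled. Compare doses at matching temperature, pressure and concentration factor.

2. Prepare the samples according to your validated procedure, and inject them with your usual standards and blanks.

3. Convert the α-lactalbumin and β-lactoglobulin areas to concentrations using their own calibration curves. Sum the β-lactoglobulin variants consistently, stay within the calibrated range, and correct for dilution. Take particular care if permeate and retentate were diluted differently, because a missed factor goes straight into your answer.

4. Divide each treated feed concentration by that of the warmed feed without added calcium. If the ratio is one within repeatability, you can report no detectable change in the feed.

5. For each protein, calculate transmission (%) as 100 × permeate concentration ÷ retentate concentration.

6. Give the mean and spread across independent filtration runs at each calcium level.

Your similar feed peaks can be taken at face value, and this pretreatment gives you no reason to add a second technique.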